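Read hastily, a glowing cell in a dish given four premixed plasmids expresses all four. Many such cells don't, for unknown reasons, so output per fully expressing cell is understated. In general, a marker vouches only for itself, and cells counted as altered may be partly unaltered.

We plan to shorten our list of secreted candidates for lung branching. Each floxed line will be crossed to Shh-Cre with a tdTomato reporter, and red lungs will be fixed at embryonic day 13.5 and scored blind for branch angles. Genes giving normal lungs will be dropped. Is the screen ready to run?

Not quite, because here too one event stands in for another. The reporter corresponds to the visible plasmid, and the candidate to the unseen ones, though the mechanisms needn't match. Red cells that keep the gene could supply their neighbours, and we would discard a real regulator.

With Wnt5a, Shh-Cre can leave branching normal where the later Sox9-Cre disturbs it, probably because deletion is incomplete. Results differ among labs, so check each cross.

1. Probe the floxed exon in epithelial cells while the scored branches form.
2. Repeat negatives with a second driver and Cre-only controls. With Sox9-Cre, exclude effects from cartilage precursors.
3. Drop a gene only after showing timely, near-complete loss. Otherwise record "no defect detected in this genotype at day 13.5".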